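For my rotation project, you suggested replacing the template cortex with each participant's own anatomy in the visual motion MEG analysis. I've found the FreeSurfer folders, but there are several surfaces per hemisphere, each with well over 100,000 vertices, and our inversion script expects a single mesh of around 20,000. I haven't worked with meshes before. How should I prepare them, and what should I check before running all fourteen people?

Use lh.white and rh.white, reduce each to about 10,000 vertices, and join them. White is a common default, though use pial if your script expects it. The inflated and sphere surfaces are for display and registration.

Assuming MATLAB and SPM, start with one participant:

- Convert each hemisphere with `mris_convert --to-scanner lh.white lh.white.gii`, which puts it in the original MRI's coordinates.
- Reduce each with `reducepatch`, asking for 20,000 faces, since there are about two faces per vertex.
- Join them with `spm_mesh_join`, or stack the arrays, adding the left vertex count to the right face indices.
- Save as GIfTI, coregister using the same MRI, and recompute the lead fields, since cached ones may be reused.

Overlay the mesh on the MRI. It should follow the grey/white boundary and sit inside the inner skull. A uniform shift usually means a coordinate mismatch. Also check the units, that normals point outward, and that there are no holes or stray fragments.

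Then invert that participant, expecting activity near V5/MT at roughly 150 to 200 ms and a fit similar to the template's. If so, batch the rest, saving an overlay for each. Vertices won't correspond across people, so map results to fsaverage before averaging.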